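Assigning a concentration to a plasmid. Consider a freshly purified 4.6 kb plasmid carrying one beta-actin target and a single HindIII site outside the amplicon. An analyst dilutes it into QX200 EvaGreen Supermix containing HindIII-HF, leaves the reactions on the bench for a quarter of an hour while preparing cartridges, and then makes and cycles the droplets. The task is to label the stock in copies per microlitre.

Accepting this count risks labelling the stock too low. In this mix, HindIII-HF can leave most plasmid supercoiled at room temperature, and supercoiled templates may amplify poorly. The evidence is narrow, so check directly. Make 22 µL reactions containing 1× supermix, 5.5 U of enzyme and about 140 ng of plasmid. Give them 15 minutes either on the bench or at 37 °C. On a gel with uncut and buffer-digested controls, look for the fast supercoiled band shifting to 4.6 kb. Repeat the measurement using the condition that achieves this, probably 37 °C, before droplet generation.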